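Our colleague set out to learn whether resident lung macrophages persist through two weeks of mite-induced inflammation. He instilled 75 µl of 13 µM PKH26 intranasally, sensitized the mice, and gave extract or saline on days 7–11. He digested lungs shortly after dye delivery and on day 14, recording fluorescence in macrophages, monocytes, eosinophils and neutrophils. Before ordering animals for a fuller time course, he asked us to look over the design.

Checking the label at both ends of an experiment is customary, but it skips the period when specificity is most in doubt. Dendritic cells can turn positive during allergen challenge and look negative again by the end. Saline mice may show nothing, and monocytes and granulocytes can remain negative throughout. Labeled dendritic cells falling in his macrophage gate would exaggerate the resident contribution. We recommend these changes.

1. Above all, add a day 8 harvest, and preferably another on day 11 or 12. Use three or four labeled allergen mice and as many labeled saline mice each time. Set positivity with an allergen mouse given no dye.

2. Use one panel throughout, covering dendritic cells, alveolar and interstitial macrophages, monocytes, eosinophils and neutrophils. Distinguish dendritic cells by low CD68, or with CD64 and MerTK, before opening the PKH26 channel. CD11c, CD11b and MHCII overlap too much with interstitial macrophages.

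3. Report each population's labeled count and that count divided by all cells in its gate. Dendritic cell numbers may drop as challenges start, making percentages alone misleading.

4. Calculate starting efficiency separately for the two macrophage compartments. Around four fifths of each may be labeled, so interstitial signal is no reason to reject the instillation. Include Siglec-F to see whether alveolar cells contribute to it.

5. Read later fractions against those baselines. More cells at the same fraction suggests proliferation, which he can corroborate with Ki67. A lower fraction could mean recruitment or dye dilution.

6. Accept specificity if non-macrophages remain close to controls during the challenges. Otherwise, tighten dendritic cell exclusion, confirm that the macrophage findings hold, and avoid claiming residency from dye alone.

This advice rests on one BALB/c model, and engulfment is only the presumed route. The suggested days bracket the macrophage surge and decline, but uptake has no established peak, so one negative harvest is inconclusive.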